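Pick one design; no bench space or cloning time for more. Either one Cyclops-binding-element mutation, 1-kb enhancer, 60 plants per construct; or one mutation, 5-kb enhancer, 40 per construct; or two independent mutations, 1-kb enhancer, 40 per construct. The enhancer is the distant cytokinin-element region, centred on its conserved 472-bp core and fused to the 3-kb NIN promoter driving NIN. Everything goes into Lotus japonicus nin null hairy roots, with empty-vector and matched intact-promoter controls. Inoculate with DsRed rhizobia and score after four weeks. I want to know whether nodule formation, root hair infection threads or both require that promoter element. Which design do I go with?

A nin null makes neither nodules nor root hair infection threads, so each phenotype can be assigned to the Cyclops-binding element only if the intact construct restores it. The first consideration is therefore what each component might do to that rescue.

The 3-kb promoter should support the epidermal expression needed for infection, whereas nodule formation also needs cytokinin-responsive expression in the inner root, supplied by the distant enhancer. Trimming that enhancer to 1 kb eases cloning, but it also removes flanking sequence and alters the spacing from the promoter. Conservation of the 472-bp core suggests that the core matters, without showing that it is sufficient in Lotus. Less conserved flanks may carry additional binding sites needed for adequate expression.

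Hairy root transformation adds to this risk. Besides delivering the construct, it alters hormone physiology and places each insertion in a different chromatin setting, so a marginal cytokinin enhancer may perform poorly. If the intact 1-kb construct restored threads but few or no nodules, the mutant would have nothing to lose, and half the question would go unanswered. The matched control would reveal this failure, but only after the single available experiment had been spent.

Sixty plants instead of forty would narrow standard errors by about 18 percent, which is no help if rescue is absent. A second mutation would guard against accidentally creating or sparing a binding site, but both mutants would depend on the same uncertain enhancer. The 5-kb fragment is somewhat harder to clone and might carry elements that compensate for the mutation, although such compensation would probably reflect the native locus. It cannot guarantee rescue, but it retains everything in the shorter fragment, and forty plants should resolve a strong requirement.

The remaining steps do not separate the designs. DsRed makes threads visible independently of nodules, four weeks ordinarily allows both to develop, and the empty vector establishes the background.

Go with one mutation, the 5-kb enhancer and 40 plants per construct.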